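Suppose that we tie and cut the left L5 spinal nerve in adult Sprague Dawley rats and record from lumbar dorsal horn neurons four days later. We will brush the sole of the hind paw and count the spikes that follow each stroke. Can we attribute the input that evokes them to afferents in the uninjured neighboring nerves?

A brush-evoked response requires continuous axons from skin to cord, so paw input equals spared input plus input from any L5 axons that have returned.

The second term depends on time. Cut rat L5 axons bypass the ligature, conduct from the sciatic nerve by two weeks, and reach the paw in three to four. Late recordings therefore require confirming disconnection or re-cutting the stump and all regrowth just beforehand.

At four days, however, axons cannot have covered that distance, so the second term is zero. Attribute the input to spared afferents as planned.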